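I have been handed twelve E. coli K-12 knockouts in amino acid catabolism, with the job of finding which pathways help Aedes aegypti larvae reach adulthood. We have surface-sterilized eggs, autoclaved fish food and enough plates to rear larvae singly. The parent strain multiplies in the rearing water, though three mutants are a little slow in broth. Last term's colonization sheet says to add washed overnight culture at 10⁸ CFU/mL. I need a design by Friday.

The dose matters most. Larvae digest bacteria, so that much culture is a meal made in rich broth, and it probably supplies whatever a mutant cannot make on fish food. A substantial defect could vanish entirely. I want nearly all the biomass to grow in the well, so I will screen all twelve from about 10³ CFU/mL.

First I will pilot the parent at 10³, 10⁴, 10⁶ and 10⁸ beside axenic controls, going above 10³ only if development is unreliable. For 20 mL, I dilute washed cells at 10⁹ CFU/mL 10,000-fold, include 200 µL, and plate to verify. Food rations stay identical, and a parallel 10⁸ set tests rescue.

What about the slow three? I will count CFU for every strain in water over time and in washed larvae, including fourth instars. Poor development with normal counts suggests a metabolic contribution, which I will confirm by complementation. Low counts call for intermediate doses.

I will score adults, stalled larvae, pupal deaths and timing. The evidence for masking is narrow, so my two doses also serve as a check.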